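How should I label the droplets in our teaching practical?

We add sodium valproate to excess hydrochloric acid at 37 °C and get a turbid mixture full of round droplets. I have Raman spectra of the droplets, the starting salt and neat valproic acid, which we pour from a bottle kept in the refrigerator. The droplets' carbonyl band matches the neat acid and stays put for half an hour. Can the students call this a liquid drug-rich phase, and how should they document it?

Droplets like these appear because the salt dissolves quickly and the acid protonates its anion. The neutral drug is much less soluble in water, so the excess separates, and interfacial tension pulls it into spheres. A laser focused on one gives mostly the spectrum of that separated drug, with some contribution from the surrounding water.

With a drug that is normally solid at the working temperature, such droplets are supercooled. They can crystallize into an unfamiliar polymorph while keeping both their shape and a melt-like band, and then an independent test of order is necessary.

Your reference, however, pours straight from the refrigerator. Valproic acid is an ordinary stable liquid at room temperature, and your vessel is warmer still. There is no driving force for it to crystallize, so the normal comparison is sufficient. Have the students proceed as follows.

1. Check the wavenumber calibration with the instrument's usual standard, and use the same settings for samples and references.

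2. Record the salt, the neat acid and a blank of the medium, keeping the liquids near 37 °C.

3. Measure the pH after adding the salt. Too much salt can consume the hydrochloric acid and leave more drug dissolved.

4. Put a fresh portion in a covered cell and focus inside several of the larger droplets in turn.

5. Subtract the background and overlay the spectra. Agreement with the neat acid, together with the absence of the salt's distinctive bands, identifies the separated material.

They can then write that liquid droplets rich in valproic acid separated on acidification and persisted for the 30 minutes observed. The steady band means just what you took it to mean.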